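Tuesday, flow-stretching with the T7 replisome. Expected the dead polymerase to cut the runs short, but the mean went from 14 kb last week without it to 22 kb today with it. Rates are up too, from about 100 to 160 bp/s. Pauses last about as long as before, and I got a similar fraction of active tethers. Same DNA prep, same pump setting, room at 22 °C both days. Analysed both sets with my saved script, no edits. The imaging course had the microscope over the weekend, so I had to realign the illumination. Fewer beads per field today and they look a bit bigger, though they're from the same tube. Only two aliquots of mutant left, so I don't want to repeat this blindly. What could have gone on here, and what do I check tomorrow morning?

My best bet is that the course left the magnification changed, probably with a 1.6× changer engaged, and my script is using the old pixel size. Length rose 1.57-fold and rate 1.6-fold while pause durations stayed put, so only distances changed. Fewer, bigger beads fit too.

Tomorrow's checks need no mutant:

1. Before moving anything, I'll record the changer position, objective, camera adapter and binning, then image a stage micrometer.
2. I'll compare bead diameters in pixels between the two sets of raw movies, and check the metadata. A ratio near 1.6 would support this even if someone has since reset the microscope.
3. I'll rerun Tuesday's data in a copy of the script with the measured pixel size, rescaling any thresholds set in pixels.
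4. If the scale is unchanged, I'll measure the actual flow and check the chamber dimensions, since a different force alters the conversion from distance to base pairs.

Dividing by 1.6 gives about 13.8 kb and 100 bp/s, so the data are probably usable but show no effect of the mutant. Before spending a full aliquot, I'll check that a little of it inhibits wild type on primed DNA. If it does, I'll use the rest that day at a higher mutant to wild-type ratio, alongside a no-mutant control and a fresh calibration image.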